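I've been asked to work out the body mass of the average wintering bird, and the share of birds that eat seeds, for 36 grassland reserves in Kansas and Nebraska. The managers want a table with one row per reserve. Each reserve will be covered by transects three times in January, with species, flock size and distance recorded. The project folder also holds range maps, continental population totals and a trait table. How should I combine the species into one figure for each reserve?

The essential step is to weight each species by its density at that reserve, taken from that reserve's transects. The managers want an average over individuals, so two hundred longspurs should count two hundred times as much as one harrier.

Is there any reason to hesitate? There would be if I were predicting unsurveyed places from range maps. For North American midwinter birds on a 20 km grid, counting every species equally tracks most observed trait averages better than a rough weight such as population divided by range area. That is probably because such weights bring in more error than they remove.

But every row of my table will have its own repeated counts, and I am extrapolating nowhere. Local abundance-weighted values are the very thing those maps try to predict. Equal weights would discard good information and describe the average species instead.

So the calculation is the ordinary one.

1. I'll convert counts to densities, dividing by the area searched and using the distances to adjust for detection where records allow. A harrier is visible much farther away than a sparrow.
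2. I'll average each species' density over the three visits, including zeros. I'll keep the fractions, since rounding up would inflate scarce species.
3. I'll match every recorded species to its mass and diet class.
4. For mean mass, I'll calculate Σ(density × mass) / Σ(density).
5. For the seed-eating share, I'll divide the summed density of seed eaters by that of all birds.
6. I'll repeat both calculations for each visit, so the managers can see how far a passing flock moves the answer.

The range maps and continental totals can stay in the folder. I'll report the locally weighted values for all 36 reserves.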